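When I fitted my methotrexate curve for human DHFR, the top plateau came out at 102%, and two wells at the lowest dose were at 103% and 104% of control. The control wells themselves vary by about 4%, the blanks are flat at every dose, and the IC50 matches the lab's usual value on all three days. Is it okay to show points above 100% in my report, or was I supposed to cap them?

Yes, show them as they are, and don't cap them. Your 100% is the mean of the control wells, so wells with little or no inhibition should scatter on both sides of it. With controls varying by about 4%, readings of 103% and 104% and a plateau of 102% are just what you'd expect. Capping would remove only the upward scatter, pulling the plateau down and slightly biasing the fit.

For the report:

- Label the y axis "Activity (% of uninhibited control)" and let it run to 110% or 120% so that every point is visible.
- Plot individual replicates, or means with standard deviations, against methotrexate concentration on a log scale.
- Keep your current fit, name the model, and state that the top plateau was allowed to vary.
- Give the IC50 as the geometric mean of the three days, with the range or a confidence interval.
- Include the enzyme, dihydrofolate and NADPH concentrations and any preincubation time, because methotrexate binds so tightly that its IC50 depends on the assay conditions, including how much DHFR is present.

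The legend only needs a line such as "Rates were normalised to the mean of the uninhibited controls, which varied by about 4%." Your flat blanks and consistent IC50 show that the assay is working well, so go ahead and write it up.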